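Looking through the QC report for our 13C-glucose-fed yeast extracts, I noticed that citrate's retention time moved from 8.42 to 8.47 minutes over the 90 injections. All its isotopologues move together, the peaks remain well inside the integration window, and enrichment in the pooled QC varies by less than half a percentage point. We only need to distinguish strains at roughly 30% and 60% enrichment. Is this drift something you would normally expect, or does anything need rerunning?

Yes, that drift is normal, and nothing needs rerunning. A shift of 0.05 minutes is three seconds, or about 0.6% of the retention time, which is unremarkable over 90 injections. Small changes in column condition, temperature or mobile phase routinely produce that much.

Drift would matter if it pushed part of the peak outside the integration window or affected the isotopologues unequally. Yours move together and stay well inside the window, and the pooled QC confirms that the measurement held steady. Its variation of less than half a percentage point is tiny beside the 30 point difference you need to see, so biological variation between cultures will probably be your main uncertainty.

Go ahead with the strain comparison using the existing integrations and your usual natural abundance correction. For your records, it is enough to note the retention time range and the QC variation.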